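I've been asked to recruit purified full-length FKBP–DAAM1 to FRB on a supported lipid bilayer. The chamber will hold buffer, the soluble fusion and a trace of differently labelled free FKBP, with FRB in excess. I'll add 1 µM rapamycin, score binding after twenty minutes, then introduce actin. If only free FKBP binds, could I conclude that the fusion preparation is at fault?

Stale rapamycin is everyone's first thought, but free FKBP binding would dispose of that.

A tagged protein failing to arrive does give me pause, since good cargo can be held up by its surroundings. In cells, DAAM1 gives this very pattern, apparently because actin retains it, and needs a latrunculin pulse. But retention takes filaments, and my chamber will contain no actin when I score binding. Latrunculin would have nothing to dismantle.

So the ordinary reading would stand: something is wrong with the fusion, perhaps a masked, misfolded or cleaved FKBP. I'd check its integrity on a gel, remake it or move the tag, and repeat with rapamycin alone.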